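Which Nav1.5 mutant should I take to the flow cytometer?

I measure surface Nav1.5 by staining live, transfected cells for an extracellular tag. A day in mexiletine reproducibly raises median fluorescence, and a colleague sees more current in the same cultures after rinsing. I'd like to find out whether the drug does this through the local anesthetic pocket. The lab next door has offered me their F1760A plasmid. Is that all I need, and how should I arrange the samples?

Make Y1767A, and treat the borrowed plasmid as a useful extra. That choice matters more than any cytometer setting.

F1760 is famous for its role in acute block, but mexiletine's slow enhancement of current survives F1760A and disappears with Y1767A. If your only mutant still got brighter, you might wrongly rule out the pocket. One proposed explanation is that, in conformations adopted during trafficking, Y1767 faces a side opening of the pore. Neutral mexiletine could bind there without reaching F1760.

Here is how I would proceed.

1. Put wild type, Y1767A and F1760A in the same tagged backbone.
2. Divide every transfection between vehicle and 100 µM mexiletine for 24 hours. Keep serum constant, since free drug equals total drug multiplied by the unbound fraction.
3. Wash, stain cold without permeabilizing, and gate on live, transfected single cells. Subtract the background from an untagged control.
4. Divide treated by vehicle median fluorescence for each construct. If surface abundance follows current, wild type and F1760A should exceed one while Y1767A stays around one. A run in which wild type fails to respond cannot answer your question.
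5. Test the construct-by-treatment interaction on log medians, accounting for the pairing. Independent transfections are your replicates, and pilot variance should determine how many you need.
6. Ask your colleague to patch washed sister cultures in about 15 mM external sodium, holding near −140 mV and confirming that each mutant is fully available.
7. Check whether brefeldin A prevents the wild-type increase, as expected if it requires delivery to the membrane.

The evidence behind this residue choice is thin and comes from current measurements, which is why step 6 matters. Also compare untreated expression and gating, because Y1767A might change the channel itself. A lost response would support a binding requirement, although it would not prove one.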